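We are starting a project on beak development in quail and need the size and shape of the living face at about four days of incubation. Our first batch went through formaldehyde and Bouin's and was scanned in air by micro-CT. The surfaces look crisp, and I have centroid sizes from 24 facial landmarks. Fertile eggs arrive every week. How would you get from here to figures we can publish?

Measure how much size your own protocol removes, using fresh quail from the next delivery. In embryonic mouse heads, Bouin's can take away a little more than a quarter of linear size, so the familiar allowance of 10–20% could leave your faces much too small, however crisp they look.

For mice, the working conversion is fixed centroid size divided by 0.735. Its support is slim, experience varies between labs, and it may not transfer to birds. Find your own value this way:

1. Stage the embryos, and spread each batch across your exact Bouin's schedule and any alternatives. Include overnight 4% formaldehyde with 5% glutaraldehyde, plus an hour in iodinated contrast agent before the scan.
2. Take photographs under liquid straight after dissection, after fixing, and after scanning, keeping the pose constant.
3. Mark the same landmarks throughout. For each image, sum their squared distances from the centroid and take the square root.
4. For each treatment, calculate the fraction retained as mean centroid size at that step divided by the fresh mean.
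5. Align the landmark sets by Procrustes superimposition, remove the effect of stage by regression, and find how far each face has moved from its own fresh shape.
6. On different days, set up and measure about ten embryos again. Trust only changes larger than this repeat error, and watch for fixed embryos lying differently.

Now divide your existing sizes by the Bouin's fraction retained after scanning. Do not simply add the lost percentage, which restores too little, or take a cube root of this already linear ratio. Publish rounded estimates with the raw values and fraction, noting that using photographs to correct scans assumes similar contraction in all directions.

Choose your future fixative on shape as well. Glutaraldehyde mixtures cost mouse heads only about 2–8% of their size, but a 1% mixture can leave them distorted after scanning in air, possibly through sagging. No divisor will undo distortion, including any in your first batch.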